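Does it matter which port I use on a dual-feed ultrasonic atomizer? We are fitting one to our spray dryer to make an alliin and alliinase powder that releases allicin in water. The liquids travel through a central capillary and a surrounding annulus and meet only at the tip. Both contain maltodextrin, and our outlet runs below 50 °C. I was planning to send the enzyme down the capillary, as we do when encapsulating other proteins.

Unlike your other proteins, this one shares its droplet with its own small substrate. Send alliin down the capillary and alliinase through the annulus. At your temperature, early reaction threatens yield more than enzyme damage does. Centrally fed enzyme remains wet and working longest, and alliin probably diffuses in and gets spent during drying.

With an air-driven three-fluid nozzle, expect that to cost at least a fifth of the allicin. Your atomizer may mix the liquids differently, so run both ways and compare allicin an hour after dissolving each powder.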